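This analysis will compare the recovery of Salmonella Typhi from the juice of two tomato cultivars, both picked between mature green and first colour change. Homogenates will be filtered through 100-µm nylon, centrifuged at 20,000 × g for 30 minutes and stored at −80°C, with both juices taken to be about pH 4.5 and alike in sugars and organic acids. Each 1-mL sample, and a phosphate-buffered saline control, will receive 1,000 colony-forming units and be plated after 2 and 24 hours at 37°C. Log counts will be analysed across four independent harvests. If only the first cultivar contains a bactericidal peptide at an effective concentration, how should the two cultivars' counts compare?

The first cultivar should yield fewer colonies than the second. The gap may be visible at 2 hours if killing is rapid and should be clear by 24 hours, when counts from the first juice may fall below detection.

Acidity could itself restrain growth or cause some loss, but pH 4.5 is generally survivable for Salmonella over this period, and the juices are matched in pH, sugars and organic acids. Any acid stress should therefore affect both similarly. Ripeness and processing are also shared, and a small soluble peptide should remain in the supernatant and tolerate frozen storage.

The main comparison will be the difference in log counts between cultivars at each time, paired by harvest. The saline control should stay near the starting 3 logs per mL and will serve as a reference for recovery. Plates without colonies will be reported as below the detection limit. A consistent fall below both the inoculum and the second cultivar's count will be read as bactericidal activity in the first juice, as the peptide predicts.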